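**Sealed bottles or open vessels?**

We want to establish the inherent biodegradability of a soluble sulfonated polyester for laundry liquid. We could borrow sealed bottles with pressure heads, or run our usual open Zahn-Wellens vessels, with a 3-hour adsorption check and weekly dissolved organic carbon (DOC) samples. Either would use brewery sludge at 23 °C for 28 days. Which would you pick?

**Best answer**

Your open vessels would give one process the credit for an entire signal. Whenever something else contributes, and the controls miss it, the estimate runs high. An antibody used to detect DNA:RNA hybrids, for instance, also binds double-stranded RNA that survives routine cleanup.

Your equivalent of that cleanup is the 3-hour check. It cannot test fragments that have yet to form, and these probably can sorb to sludge or glass. Removal could then far exceed biodegradation.

Borrow the bottles. Fit CO₂ traps, include blanks and a reference, and keep inherent-test loading, such as 100 mg solids/L with 35 mg test carbon/L. Measure oxygen uptake and DOC loss in the same bottles, and base your claim on net uptake reaching 60% of theoretical demand.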